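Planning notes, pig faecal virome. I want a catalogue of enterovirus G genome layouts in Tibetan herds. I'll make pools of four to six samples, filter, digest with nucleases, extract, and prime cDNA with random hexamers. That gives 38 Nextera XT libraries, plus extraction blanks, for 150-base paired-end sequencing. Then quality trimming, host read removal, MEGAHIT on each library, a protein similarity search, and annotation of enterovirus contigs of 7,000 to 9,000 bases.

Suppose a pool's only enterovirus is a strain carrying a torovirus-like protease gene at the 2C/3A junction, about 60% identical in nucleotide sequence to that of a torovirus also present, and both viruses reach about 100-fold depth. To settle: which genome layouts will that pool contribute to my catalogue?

The catalogue depends on whether the enterovirus genome survives preparation and then assembles separately from the torovirus. Its roughly 30 nm capsid passes the filter and shields the RNA from nucleases. The enveloped torovirus may be more vulnerable, but 100-fold depth shows that enough of both survived. Random priming and Nextera tagmentation under-represent the extreme ends of linear genomes, which may trim the untranslated regions but should leave the internal 2C/3A junction well covered.

The main concern is that the shared protease gene could make MEGAHIT join the viruses or break the contig, particularly as their depths are similar. However, the assembler connects sequences through exact matches, starting by default at 21 bases. At 60% identity, the chance of a given aligned 21-base stretch matching is roughly two in 100,000, or about 1% across a gene of some 600 bases. Conserved motifs raise that figure, but an isolated short match would be resolved by the longer k-mers and 150-base reads. Trouble would require near identity over something approaching a read length, which is unlikely at this divergence.

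Template switching during reverse transcription or PCR could also produce chimeras or molecules lacking the insert. These should be scattered, rare reads set against roughly 100-fold support for the true junctions, far too few to yield a second full-length contig. No insert-free enterovirus is present to supply a competing path.

The pool should therefore contribute one layout: an enterovirus G genome with its capsid genes retained and the torovirus-like protease inserted in frame between 2C and 3A. A genome of about 7,400 bases plus the insert gives roughly 8,000 bases, within the length window even with trimmed ends. The torovirus, at about 28,000 bases, will assemble separately and be excluded by its protein matches. Reads spanning both insert junctions will provide direct confirmation.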